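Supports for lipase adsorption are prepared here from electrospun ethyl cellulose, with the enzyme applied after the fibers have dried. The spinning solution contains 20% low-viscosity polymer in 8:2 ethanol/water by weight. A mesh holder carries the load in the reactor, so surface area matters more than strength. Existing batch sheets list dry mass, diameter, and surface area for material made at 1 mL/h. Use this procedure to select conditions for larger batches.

1. Work in a fume hood with a grounded collector, and check the pump's force rating. High feeds release considerable ethanol and raise back pressure.
2. Point a 22 G needle downward, using 15 kV over 20 cm. Horizontal spinning can cause clumping at intermediate feeds.
3. Collect for ten minutes each at 1, 10, 30, 60, 100, and 150 mL/h. Complete the series, because spinning deteriorates before it improves, and quitting early can understate capacity about a hundredfold.
4. Judge the top settings by the jet. A cone hidden inside the needle is normal during stable operation at 100–150 mL/h.
5. Vacuum-dry, weigh, and image the samples, including sections cut after freezing in liquid nitrogen. Slow feeding gives thinner fibers, but they are solid and beaded. Fast feeding gives more regular, porous ones with roughly triple the surface area.
6. Select the highest feed that reliably jets steadily and leaves separate fibers without beads. Measure enzyme loading before scaling up, because the protein may not reach all of the added surface.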